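Weak surface labelling might persuade you that the mouse protein TMC1 never reaches the cell membrane. It can be there all the same. The label needs exposed lysines, and this protein's are probably lying against the membrane or held by opposite charges.

You might equally decide that unstained hippocampal neurons lack nitric oxide synthase. Yet gentler fixation reveals it in many of them, probably because routine fixation blocks the antibody's site. Both methods depend on access as well as amount.

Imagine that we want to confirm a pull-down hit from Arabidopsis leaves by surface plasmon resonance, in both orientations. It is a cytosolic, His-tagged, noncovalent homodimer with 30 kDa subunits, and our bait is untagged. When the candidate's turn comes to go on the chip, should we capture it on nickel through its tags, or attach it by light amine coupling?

Ask what is accessible in a protein built from two copies. Each covers part of the other, and a covered site gives no signal. Our bait is now the label or antibody, and the contact face is what it may never reach. A bait that recognises only free subunits can therefore fail in both orientations, costing us a true partner. The evidence is a single pair, where the interface is the likely site, so in this plant protein it is a possibility to test.

Choose light amine coupling, because the test uses acid, which would strip the whole protein from nickel. Keep the density low so that most dimers have one anchor. If the intact proteins don't bind, try pulsing with 10 mM glycine for 30–60 seconds, lowering the pH stepwise from 3 toward 2. Return to running buffer and read the immobilized response. When it levels off at half, indicating that the unanchored subunits have left, inject the bait again, with unrelated proteins as specificity controls.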